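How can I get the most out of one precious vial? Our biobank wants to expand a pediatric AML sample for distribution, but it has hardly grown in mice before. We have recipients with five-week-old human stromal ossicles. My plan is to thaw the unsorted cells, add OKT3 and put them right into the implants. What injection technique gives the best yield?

Use the tail vein instead. Incubate with 1 µg OKT3 per million cells for 15–30 minutes, skip washing, and give 0.4–1.0 million cells per mouse. They colonize ossicles about as well, without irradiation.

Placed directly in an implant, your sample's T cells can survive OKT3 and cause graft-versus-host disease before slow leukemia expands. If you must inject locally, physically deplete them first.

The evidence is sparse and not every lab sees this, so check blood monthly for human CD3 and watch welfare more closely once it reaches 1%.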